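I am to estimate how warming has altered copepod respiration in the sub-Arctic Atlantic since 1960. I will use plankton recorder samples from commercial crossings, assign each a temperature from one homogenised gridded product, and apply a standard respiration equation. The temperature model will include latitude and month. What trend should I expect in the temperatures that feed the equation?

Most people would worry about changing ships' thermometers, but my temperatures all come from one homogenised product.

What concerns me is that nothing fixes which parts of the province represent each decade. When the membership of a sample turns over, its average moves even if no member changes. In ancient dental plaque, pooling a gum bacterium with a sister species commoner in old samples makes it seem to have recently gained virulence genes.

Here the pooled members are cold and warm waters. The analogy gives no direction, but this province's behaviour is known: recorder locations fail to warm although the region does, probably because routes shift. I should expect a flat or negative slope, which could make me miss a regional rise in respiratory demand.

Since latitude and month adjustment leaves a bias as large as the signal, I will fit temperature against month, centred latitude and year for both the sampled cells and months, weighted as in my calculation, and the full grid. I will compare slopes and intervals. Unless they agree, my respiration trend will be labelled as applying only to the sampled locations.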